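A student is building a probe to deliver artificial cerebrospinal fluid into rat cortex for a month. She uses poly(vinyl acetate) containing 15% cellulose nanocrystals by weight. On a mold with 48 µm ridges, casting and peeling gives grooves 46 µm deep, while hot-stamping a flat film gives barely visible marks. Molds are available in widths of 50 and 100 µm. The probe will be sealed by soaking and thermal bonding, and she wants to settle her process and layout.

Most people would first try casting and peeling with the wider mold, since that promises the largest opening.

**1. What would happen to her 46 µm grooves?**

They would probably shrink to about 12–23 µm during sealing. Profilometry of an open groove shows how faithfully the mold was copied, so she must judge the process from cross-sections cut after bonding.

**2. What process should she use?**

She should vacuum-dry the casting at 60 °C for a week, then press it, still on the mold, between PTFE sheets at 90 °C for one hour. This step preserves the shape. The cover is also pressed, and she uses the least pressure that lets samples survive bonding. After cooling and demolding, both layers soak overnight in 20 °C deionized water and bond for 15 minutes at 50 °C.

**3. Which width should she choose?**

She should choose 50 µm. The wet modulus is only around 5 MPa, so a 100 µm roof can adhere to the floor even after pressing. Long-term evidence is sparse, and she should verify flow throughout the month.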